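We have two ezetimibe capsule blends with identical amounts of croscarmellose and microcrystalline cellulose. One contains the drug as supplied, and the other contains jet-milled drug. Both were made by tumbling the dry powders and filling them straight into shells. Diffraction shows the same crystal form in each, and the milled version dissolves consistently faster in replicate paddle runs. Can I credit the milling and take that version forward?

Blaming the cellulose would send you after a processing effect that cannot have occurred here. That concern arises when a drug solution dries in contact with microcrystalline cellulose, which can slow or speed release, with mixed findings between laboratories. In that case you would load the croscarmellose alone, add cellulose afterwards, and check against both a dry blend and a version dried together.

Your powders were simply tumbled dry, and milling is the only difference. Credit the milling, confirm content uniformity as usual, and take the faster blend forward.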